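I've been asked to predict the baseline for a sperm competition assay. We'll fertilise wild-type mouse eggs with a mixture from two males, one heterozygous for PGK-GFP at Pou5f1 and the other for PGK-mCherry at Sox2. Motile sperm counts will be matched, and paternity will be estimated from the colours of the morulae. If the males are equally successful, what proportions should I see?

Unequal sperm doses are the obvious worry, but matching motile counts deals with that.

My first answer is a quarter green, a quarter red and half dark, since each male fathers half the embryos and marks half of his own. But that compares two tags in different genomic neighbourhoods at a single moment. If each tag starts up when its neighbourhood does, the count reflects which has started as well as how many embryos carry it. Shared enhancers or chromatin could produce this, although nobody should take that as shown, and fluorophore brightness or maturation might contribute.

Here the green tag has the early host and the red tag the late one. With equal success, I should expect about a quarter green, hardly any red, and three quarters dark. We could declare the Sox2 male nearly infertile when he had fathered half the dish.

The common PGK promoter doesn't make the tags equivalent. At Pou5f1 it gives visible signal from roughly eight cells, and at Sox2 only from the blastocyst, in step with each gene's strong transcription by the embryo. I'll recommend scoring at about day 4.5, after both onsets. First we should use each male alone, follow individual embryos beside noncarriers, and genotype them to learn what fraction of carriers we detect. If each male gives about half positives, with few carriers missed, I can use the quarter, quarter and half as my baseline.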